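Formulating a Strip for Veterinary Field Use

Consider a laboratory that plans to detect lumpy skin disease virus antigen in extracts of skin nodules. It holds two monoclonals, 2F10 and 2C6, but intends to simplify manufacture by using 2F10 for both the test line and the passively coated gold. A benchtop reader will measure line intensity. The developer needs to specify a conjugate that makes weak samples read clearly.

The customary cure for a weak line, adding detector, backfires in this design. Strips made solely with 2F10 lose intensity as conjugate optical density (OD) increases from 0.5 to 2, and as antibody loading increases. Within that span, they perform best at OD 0.5 and half to one times the loading that just stabilizes gold against salt. Masking of capture epitopes by the detector is a probable cause, but remains unconfirmed.

The better design uses both antibodies. Stripe 2C6, which binds a distinct epitope, and load 2F10 onto 32 nm gold at 20 µg per mL of OD 1 colloid. Applied at OD 3, this yields approximately three times the best single-antibody signal. Increasing the 2C6 stripe from 1 to 2 mg/mL roughly triples it again. Reversing the antibodies causes strong nonspecific signal.

Dose responses differ among laboratories, and pairs can also favor lighter loading, so verify either design locally. Test 0.5, 1, 1.5 and 2 times minimum loading across OD 0.5–8 at constant volume, using negative and weakly positive extracts. Specify the pair at its strongest setting with clean negatives.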